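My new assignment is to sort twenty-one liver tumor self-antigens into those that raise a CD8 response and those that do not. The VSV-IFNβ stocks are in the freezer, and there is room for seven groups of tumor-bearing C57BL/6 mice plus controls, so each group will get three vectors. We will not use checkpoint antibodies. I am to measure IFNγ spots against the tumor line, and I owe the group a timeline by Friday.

The mistake I most need to avoid is a false negative, since nobody will revisit a rejected antigen. My instinct is to harvest ten days after the last dose, as I would for antiviral T cells. But the anti-tumor response can take weeks, and each of my vectors will be at roughly a third of full strength. Lcn2 at that dose, in this system, can show nothing on day 10 and a response on day 30. That is only one antigen, but I cannot assume that mine will be quicker.

I will therefore build the timeline backward from a harvest about 30 days after the last dose, with mice assigned beforehand. The controls must last that long, so treatment has to start early. I will keep a record of deaths in each group, because measuring only the survivors could make a pool look better than it is.

For a fair comparison, every vector goes in at 3 × 10^6 pfu. My control mice get an irrelevant-antigen vector at 9 × 10^6 pfu, on the same dosing and harvest dates. Without checkpoint treatment, I need no blockade-only arm.

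At harvest I will purify CD8 cells and give them 48 hours with tumor cells on the ELISPOT plate. I also need unstimulated wells for background, and unrelated tumor cells and individual candidate peptides to see what is being recognized. My spreadsheet will compute (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated, and candidates above the vector control stay in.

Whether they slow the tumor is a separate experiment, so I will promise only an answer about immunogenicity.

Friday's timeline will show a day 30 decision, followed by a second round in which every negative is given alone at 10^7 pfu before I reject it.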